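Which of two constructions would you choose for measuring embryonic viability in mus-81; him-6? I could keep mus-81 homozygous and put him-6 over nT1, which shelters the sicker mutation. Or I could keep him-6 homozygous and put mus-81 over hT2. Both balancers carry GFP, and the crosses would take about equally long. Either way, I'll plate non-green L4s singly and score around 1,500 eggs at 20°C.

Your options end in the same written genotype and differ in what the previous generation carried. Treating them as interchangeable assumes that this leaves no trace. That can fail, and when it does, every animal from a given stock shares the bias, so even a very large sample looks convincing.

Genetic reasoning alone wouldn't tell you which stock to prefer, but the outcome for this pair is known. Homozygotes from the nT1 construction give no viable progeny, whereas those from hT2 give roughly 15–20%. Your 1,500 dead eggs would persuade you of an absolute requirement that probably doesn't exist, since the doubles can be grown as a continuing line. None of nT1's known quirks has been shown to explain this. The side-by-side evidence is from a single laboratory, and doesn't make hT2 neutral for every genotype.

Choose mus-81/hT2; him-6. Its drawback is that homozygous him-6 destabilizes the genome, so outcross both mutations at least four times beforehand and freeze the stock as soon as it is verified. Score only eggs laid by non-green daughters of green mothers. Support the estimate with a second allele, and by propagating unbalanced doubles for several generations and genotyping the survivors. If you ever find no hatching, require the same result through a different balancer before attributing it to the two mutations.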